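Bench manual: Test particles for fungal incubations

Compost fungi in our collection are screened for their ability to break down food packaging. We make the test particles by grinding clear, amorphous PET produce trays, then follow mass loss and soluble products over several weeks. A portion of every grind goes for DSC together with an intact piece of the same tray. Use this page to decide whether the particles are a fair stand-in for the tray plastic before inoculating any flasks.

1. Compare the height of the glass-transition step in particles and tray. Only mobile amorphous PET generates it. Grinding can leave that material rigid and less open to enzymes without adding crystals, making a capable fungus look weak.

2. Read calibrated first heatings in triplicate, as melting wipes out grinding effects. Carry both baselines to the transition's center, excluding peaks. Divide the gap (W/g) by the ramp (K/s) for ΔCp.

3. Split the polymer three ways to expose any hidden shift. The mobile part is ΔCp/(0.405 J/(g·K)). The crystalline part is (melting enthalpy − |cold-crystallization enthalpy|)/(140 J/g). The rigid amorphous part is one minus both.

4. Use particles only if all three parts agree with the tray within measurement uncertainty. Otherwise, grind fresh pieces pre-frozen in liquid nitrogen and kept cold, because frictional heat is the probable cause.

5. Incubate equally sized chilled and unchilled grinds once to see whether breakdown follows the mobile part. Support for that link is limited even with isolated enzymes, and DSC may miss purely superficial changes.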